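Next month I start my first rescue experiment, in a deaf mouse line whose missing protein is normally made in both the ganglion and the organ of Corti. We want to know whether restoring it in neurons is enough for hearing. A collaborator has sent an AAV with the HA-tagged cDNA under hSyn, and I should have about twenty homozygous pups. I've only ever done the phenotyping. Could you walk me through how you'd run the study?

I'd inject one ear at P1 to P2, compare against control-injected littermates, and make ABR threshold at four weeks the primary outcome. Your conclusion depends on expression staying in neurons, which hSyn doesn't guarantee. With AAV-PHP.S it can label most inner hair cells in neonatal gerbils, and your vector may or may not do so in mice. Also check in your phenotyping data that neurons and hair cells survive to four weeks, and test earlier if they don't.

Use this month to practise with dye, then pilot the virus in three or four spare pups. Confirm the titre and capsid, since PHP.B and Anc80L65 reach neonatal ganglion neurons well but some others don't. After two to three weeks, stain for HA, TuJ1 and myosin VIIa. Cut roughly 220 µm sections perpendicular to the modiolus to see rows of hair cells with their neurons, as thin mid-modiolar sections sample too few. You want correctly localised protein in neurons and none in hair cells or supporting cells. If hair cells are positive, try a lower dose or another capsid before committing your mutants. Ask whether the tagged protein is known to function.

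Randomise within litters, giving about twelve mutants the rescue vector and eight a matched hSyn-GFP vector, or vehicle if that's unavailable. Include wild types, some given the rescue vector to reveal toxicity. Under your approved anaesthesia and analgesia, deliver about 1 µL at 10¹² to 10¹³ vg/mL (or your piloted dose) through the round window over a minute or two using a glass pipette. The posterior semicircular canal is a good alternative if that's what your trainer knows. Tattoo the pups, and rewarm them and clean off blood before returning them to the dam.

Record click and tone ABRs blind at four and eight weeks, including wave I amplitude, plus DPOAEs for outer hair cell function. Then count surviving and HA-positive cells among both neurons and hair cells in each turn. Examine the other ear and brainstem too, because neonatal injections spread, making the opposite ear an unreliable control.

Better ABRs would support sufficiency only with expression confined to neurons. Failure is only informative if transduction was good, so arrange terminal electrically evoked ABRs if you can. Improvement over control mutants there, despite persistent deafness, would suggest that you helped the neurons but the organ of Corti needs the protein too. The next cohort would then test a ubiquitous promoter.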